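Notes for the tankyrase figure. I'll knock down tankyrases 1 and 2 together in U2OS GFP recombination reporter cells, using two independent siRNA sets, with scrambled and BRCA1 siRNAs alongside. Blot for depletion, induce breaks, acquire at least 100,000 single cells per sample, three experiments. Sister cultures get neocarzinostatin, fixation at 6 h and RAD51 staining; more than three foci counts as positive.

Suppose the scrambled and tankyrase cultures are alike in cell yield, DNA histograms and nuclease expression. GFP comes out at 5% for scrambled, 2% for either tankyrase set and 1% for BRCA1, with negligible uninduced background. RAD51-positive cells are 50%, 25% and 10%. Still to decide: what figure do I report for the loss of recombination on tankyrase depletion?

Let's start with what this reporter needs from its cells. They must receive the break, spend time in S and G2, and survive to express GFP. U2OS is a standard host for the assay, and although it maintains its telomeres by recombination, that does not stop it reporting repair at a cut elsewhere. Nuclease expression and cell yield match, so those requirements look satisfied.

We should still ask about the cell cycle, because tankyrase depletion can disturb mitosis. To take GFP from 5% to 2% by redistribution alone, we would need the repair-competent fraction to fall by about 60%, say from half the cells to a fifth. That would be obvious in the DNA histograms, and ours are alike. A hidden slowdown or arrest large enough to do it should also have reduced cell yield. We can set that explanation aside.

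Now we do the arithmetic. With negligible background, 2 divided by 5 leaves 40% of control activity. BRCA1 depletion leaves 20%, but we should not subtract that as a floor, since those cells can still carry out real recombination. RAD51-positive cells fall by half, which supports a defect at or before RAD51 loading. We need not expect identical percentages from a thresholded snapshot and a count of completed repairs.

We report a 60% reduction in reporter recombination on combined tankyrase 1 and 2 depletion, with either siRNA set, against 80% for BRCA1. Separately, we report a 50% reduction in RAD51-positive cells, against 80% for BRCA1.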